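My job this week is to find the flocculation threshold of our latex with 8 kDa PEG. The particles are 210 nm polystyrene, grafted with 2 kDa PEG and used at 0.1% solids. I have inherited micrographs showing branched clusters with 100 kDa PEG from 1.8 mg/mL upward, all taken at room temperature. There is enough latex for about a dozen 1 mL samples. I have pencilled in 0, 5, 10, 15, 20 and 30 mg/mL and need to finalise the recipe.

Before I use any latex, I should question that range. The hard-sphere attraction, about 2πRnδ² in units of kT for bead radius R, chain number density n and coil radius δ, suggests only a 1.5-fold rise in mass concentration. Overlap scaling suggests sevenfold, or about 13 mg/mL. Neither accounts for the grafted layer, which short coils may penetrate and whose repulsion may mask their attraction.

For this sort of bead, the better first guess is 40–50 times the long-chain onset. That gives me 72–90 mg/mL. My pencilled series would probably stay dispersed from end to end. The new estimate also exceeds the overlap concentration of about 50 mg/mL, so dilute formulas cannot refine it. I must not convert for molecular weight again, because a ratio of monomer concentrations is already a mass ratio.

I will prepare PEG at 300 mg/mL and latex at 0.2% solids. Each tube gets 500 µL of latex, keeping the final solids at 0.1%. For 0, 40, 60, 80, 100, 125 and 150 mg/mL, I will add 0, 133, 200, 267, 333, 417 and 500 µL of PEG stock, with buffer making up the rest of the millilitre.

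The tubes will stay near 20 °C, since warming can change how PEG interacts with the beads. I expect quick bulk separation and a sediment, so I will look for those. The branched shapes in the old micrographs belong to long chains, and their absence would not mean failure.

That leaves about five samples for narrowing the interval below the first positive, or for going higher if nothing separates. I will also dilute one flocculated sample below onset to see whether it redisperses, as depletion flocs should.

The multiplier rests on limited evidence, and its explanation is untested. It sets my search range, and I will report the threshold I actually measure.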